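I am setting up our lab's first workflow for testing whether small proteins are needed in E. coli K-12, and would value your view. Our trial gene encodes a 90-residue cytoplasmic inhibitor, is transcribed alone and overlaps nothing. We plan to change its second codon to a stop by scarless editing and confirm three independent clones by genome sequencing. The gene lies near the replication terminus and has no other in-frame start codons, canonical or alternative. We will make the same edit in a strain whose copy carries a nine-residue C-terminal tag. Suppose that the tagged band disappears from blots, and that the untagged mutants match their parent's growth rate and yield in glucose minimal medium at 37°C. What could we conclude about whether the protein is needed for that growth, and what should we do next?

Normal growth would mislead you if the mutants still made the protein. Restarting translation downstream is the usual escape from an early stop, but your gene has no other in-frame starts. Readthrough is possible, particularly in K-12 derivatives carrying an amber suppressor, but it would retain the C-terminal tag, so the missing band limits it to below detection. The tag could conceivably hide a trace by destabilizing the protein, yet the unedited tagged protein is visible, and nothing suggests that a trace would suffice.

Could the protein be needed, but its loss compensated? A suppressor mutation or retained wild-type copy would have to occur in all three independent clones and escape genome sequencing, which is very unlikely. A redundant protein could cover for it, but yours would still be unnecessary in this background.

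Effects on neighbours are no serious concern, since the edit is scarless and the gene is transcribed alone and overlaps nothing. Lying near the terminus affects relative gene dosage, but does so equally in parent and mutant. Nor can the tag distort the growth comparison, which uses untagged strains.

You could therefore conclude, with high confidence, that the protein is not needed for normal growth rate or yield in this strain in glucose minimal medium at 37°C, within the precision of your measurements. That leaves open a role under other conditions. Record it as dispensable for the growth you tested, and take the workflow unchanged to your next gene.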